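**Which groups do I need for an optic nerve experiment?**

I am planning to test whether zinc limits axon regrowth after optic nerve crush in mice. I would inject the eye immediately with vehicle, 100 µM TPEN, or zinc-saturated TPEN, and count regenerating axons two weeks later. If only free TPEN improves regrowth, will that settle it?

Add the membrane-permeant Cu(I) chelator PSP-2, free and loaded with equimolar Cu(I), trying 50 µM each. Zinc reversal cannot identify the metal: in aerated, zinc-free buffer, TPEN captures Cu(I) through oxygen-driven trapping as Cu(II), and zinc preloading blocks that too.

Both free chelators promote regeneration after crush. TPEN could work through copper or through a separate zinc effect, with copper the likelier route. Measure copper loss before committing many mice, and count surviving ganglion cells in every group, since loaded PSP-2 may be harmful. If free PSP-2 mimics TPEN and the loaded form is inactive and nontoxic, follow up copper.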